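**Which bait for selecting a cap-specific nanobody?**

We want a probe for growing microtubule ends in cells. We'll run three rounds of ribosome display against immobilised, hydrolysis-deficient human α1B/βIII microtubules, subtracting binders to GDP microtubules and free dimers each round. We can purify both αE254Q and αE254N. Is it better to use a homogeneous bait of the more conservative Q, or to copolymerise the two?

**Best answer**

Your selection will reward anything that distinguishes the bait from the subtraction material, and a homogeneous bait has the same artificial change at every position. In a tightly packed assembly, uninterrupted repetition can build a subtle change into a distinct overall conformation.

Pure Q seems to be such a case, probably because the lattice amplifies the substitution. Its microtubules curve, often have 12 protofilaments, and expand only about 0.8 Å per dimer relative to GDP, half as much as the best mimic. You might enrich binders to those quirks, while losing ones that need a fully expanded lattice. How much a given nanobody cares is unknown, but you could finish all three rounds before finding out.

Copolymerise them, since the conservative mutant alone is an inaccurate copy of your target. Start with 20% Q and 80% N at 10 µM total in 1 mM GTP. As little as 5–10% Q removes the patchy EB3 binding of pure N, while more than 30% restores curved growth. Within that window, choose the ratio that grows as fast as recombinant wild type. Then verify wild-type-like nucleation and a majority of 13-protofilament tubes in glycerol-free buffer. Select on that mixture without EB3, which alters its geometry, and test the winners on real growing ends.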